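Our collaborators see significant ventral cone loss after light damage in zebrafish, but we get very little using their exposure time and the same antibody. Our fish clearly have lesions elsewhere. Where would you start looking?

I'd start with where the light comes from. Overhead light falls mainly on ventral retina, while side lighting and reflections from below favour central and dorsal retina. Far ventral sparing is common with side lamps. Get a photo of their rig and compare lamp angle, water depth, tank base and any foil.

Ask what they call ventral, too. The optic nerve lies within the ventral half, so damage between it and the midpoint of the retinal arc is dorsal if you split at the nerve, but ventral if they split at the midpoint.

Next, compare intensity and spectrum, since equal time doesn't mean equal dose. Ageing bulbs and plastic lids can cut the short wavelengths that damage cones. Measure irradiance at fish level on both rigs with the same meter, as lux misses UV. Then match pigmentation, dark adaptation and start time.

Also check that you're scoring the same thing. Confirm orientation with a dorsal mark made before enucleation, and match section plane, distance from the optic nerve and collection day. Dying cones can still stain early on, and regeneration hides loss later.

The quickest test is to swap existing whole-section images and score them blind, both measuring lesion extent from the arc's midpoint. If the difference survives, expose about six of your fish under your usual conditions and six siblings under theirs, ideally on their rig, and process them together with unexposed controls. If ventral loss appears, copy their setup. If it doesn't, try their strain.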